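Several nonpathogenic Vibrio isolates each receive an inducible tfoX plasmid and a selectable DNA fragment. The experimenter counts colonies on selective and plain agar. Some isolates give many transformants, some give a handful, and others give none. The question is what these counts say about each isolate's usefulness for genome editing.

A transformant requires a competent cell, surviving donor and successful integration. As a rough model, write frequency as f = c × d × r, with one factor for each requirement.

Competence, c, requires both TfoX and QstR. The plasmid guarantees only TfoX, while QstR often depends on the isolate's own quorum circuit. Low f can therefore reflect a correctable regulatory shortage. Deleting the nuclease gene dns chiefly raises d and leaves that shortage untouched.

It follows that the inexpensive first test is to express tfoX and qstR from one inducible operon. Run it against tfoX alone and empty vector, with equal donor, replicates and a strong control strain. Calculate f as resistant colonies over viable cells, reporting zeros as below 1/(viable cells screened).

The ratio f(tfoX-qstR)/f(tfoX) then measures the rescue. A large ratio suggests limiting QstR. Expect a ratio near one where competence is already high, and recognize that isolates yielding nothing may have deeper defects. Hundredfold gains are possible, but evidence is sparse, so rank each isolate on its own best measured frequency.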